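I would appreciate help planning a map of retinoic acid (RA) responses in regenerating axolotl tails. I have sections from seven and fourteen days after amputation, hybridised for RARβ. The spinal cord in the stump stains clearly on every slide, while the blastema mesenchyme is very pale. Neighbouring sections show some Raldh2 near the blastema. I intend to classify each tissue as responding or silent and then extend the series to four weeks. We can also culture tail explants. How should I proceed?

A pattern like yours arises through several steps: RA reaches a cell, receptors act at a gene's response elements, and the probe detects the resulting transcript. Pale tissue may therefore lack RA, or may respond through genes other than the one you chose. Stained spinal cord cannot distinguish these possibilities in the blastema.

The late chick tailbud illustrates the second possibility. RARβ, which uses a DR5 element, is weak there despite active signalling, while Crabp2, which uses DR1/DR2, reveals the response. That evidence is qualitative, the role of the elements is unproven, and axolotl may differ. Establish a local readout before extending your series.

1. Prepare antisense probes for RARβ and axolotl Crabp2, verifying that the latter is not Crabp1. Treat both as candidates.
2. Stain adjacent sections for Raldh2 and Cyp26a to find likely sites of synthesis and breakdown. Enzyme expression alone does not prove that RA is made.
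3. Divide matched regenerate explants among vehicle, RAR and RXR antagonists at 5 µM, the synthesis inhibitor disulfiram at 1-10 µM, and all-trans RA at 100 nM. Treat for 24 hours. These are chick conditions, so check viability and adjust them as needed. Include several explants per group because responses vary.
4. For each probe, process all groups together and stop colour development at the same time.
5. Score blastema mesenchyme, regenerating spinal cord and epidermis separately in sagittal and transverse sections.
6. For each tissue, retain the targets whose staining falls there under inhibition. This is the deciding step. A gene that merely rises with added RA may normally be controlled by something else.
7. Map the longer series with the retained probes, repeating the inhibition test as the regenerate matures.

Call a tissue responding when it shows RA-dependent staining. Where no candidate passes, write "no response detected" instead of "silent", because both genes could have blind spots.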